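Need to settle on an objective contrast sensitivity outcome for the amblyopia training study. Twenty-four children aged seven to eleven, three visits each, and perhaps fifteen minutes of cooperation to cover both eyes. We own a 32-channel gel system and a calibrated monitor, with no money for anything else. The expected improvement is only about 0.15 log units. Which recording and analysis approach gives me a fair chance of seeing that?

I'd use steady-state contrast sweep VEPs with a spatial filter, such as reliable components analysis, to pool your 32 channels. Use one spatial frequency, around 3 cycles per degree, at 15 reversals per second, sweeping 0.5 to 40% contrast in ten one-second log steps. Collect about fifteen sweeps per eye in alternating blocks, with a fixation game, and dither to render the lowest contrasts.

Average coherently, apply the same filter across visits, and extrapolate amplitude against log contrast to zero for threshold. If responses peak compactly at Oz, a simpler filter is referencing to the mean of Oz, O1, O2, POz and Iz, where available, which cancels shared noise. Its benefit in children is uncertain, so pilot both.

With 24 children, you have about 80% power if the standard deviation of change is 0.25 log units, so expect only a group result. Pilot that repeatability, and make two visits baselines if possible. If pilot thresholds are too noisy, prespecify the whole curve's horizontal shift instead.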